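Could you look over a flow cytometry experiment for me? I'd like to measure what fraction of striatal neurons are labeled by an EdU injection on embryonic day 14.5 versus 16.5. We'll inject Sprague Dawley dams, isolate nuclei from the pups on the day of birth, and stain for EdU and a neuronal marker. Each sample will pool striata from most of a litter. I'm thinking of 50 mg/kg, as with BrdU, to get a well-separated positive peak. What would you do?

I'd halve that and inject 25 mg/kg once. Dams given more deliver smaller litters, likely from EdU toxicity, and your pools need nearly every pup. Using a cytometer changes nothing about the pregnancy. In your strain and on your days, 25 mg/kg largely spares the litter while labeling neurons by birth date.

1. Start with two or three dams, and check their live births against untreated colony records.
2. Section one pup per litter and stain it with fresh click buffer. Countable nuclei in the expected regions show that the label went in.
3. Run the remaining tissue on the cytometer, setting the gate with nuclei that had no EdU but went through the same staining.
4. If the peaks overlap, work on permeabilization, buffer freshness and detector settings before considering more EdU.
5. If litters are small despite bright labeling, try 10 mg/kg beside vehicle-injected dams. It isn't known to give more pups, and its detectability is only anecdotal, so recheck your gate.

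Once births and peak separation both look good, finish the series at 25 mg/kg.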